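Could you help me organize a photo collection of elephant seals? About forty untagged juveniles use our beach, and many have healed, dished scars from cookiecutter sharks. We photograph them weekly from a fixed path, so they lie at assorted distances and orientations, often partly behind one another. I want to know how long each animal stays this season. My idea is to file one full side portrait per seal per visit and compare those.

Plan on several views per seal. Side portraits suit outlines, but a dished scar may be more distinct seen obliquely, so your portraits could omit the evidence linking two visits.

1. Start by saving whatever shows readable skin detail, including faraway, angled, and half-hidden animals. Save clear pictures of unscarred seals as well.

2. For each seal and visit, file the best image of each body area from every available side and direction.

3. Rate sharpness 1, 4, or 9 and contrast 1, 3, or 9, from best to worst. Together, 2–4 means excellent, 5–7 good, 10 fair, and 12 or above poor. Note angle and obstruction separately, without letting either lower this rating.

4. Enter the view and the type, position, and number of scars in a spreadsheet. Accept a resighting when two observers agree on multiple marks, including an obvious one.

5. Test the idea early, because it rests on unquantified observations of whales. Photograph recognizable scars from several points along your path, note where they become unreadable, and count the resightings confirmed only through angled pictures.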